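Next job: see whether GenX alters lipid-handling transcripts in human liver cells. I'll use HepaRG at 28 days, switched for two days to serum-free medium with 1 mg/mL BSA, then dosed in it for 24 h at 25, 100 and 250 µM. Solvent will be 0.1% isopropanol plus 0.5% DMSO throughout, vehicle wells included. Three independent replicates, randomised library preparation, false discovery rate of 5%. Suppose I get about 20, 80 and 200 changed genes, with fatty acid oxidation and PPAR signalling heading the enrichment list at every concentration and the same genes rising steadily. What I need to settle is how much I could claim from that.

Let's imagine our conclusion proved wrong despite clean vehicle wells, and work back to what could have fooled us.

We might have been profiling dying cells at 250 µM. For that to explain the result, though, injury would have to generate the same programme at 25 µM. Dying hepatocytes generally lose metabolic transcripts and induce stress responses across many genes. We instead have a modest, steadily rising set led by fatty acid oxidation at every dose. Toxicity is therefore an unlikely driver, although a parallel ATP or LDH measurement would help us interpret genes appearing only at the top dose.

The step our controls really cannot see is what happened in the stock tube. GenX can decarboxylate in aprotic solvents such as neat DMSO, leaving a volatile ether and much less parent compound. If our stock is in isopropanol and the DMSO is only present at 0.5% in aqueous medium, that chemistry should be negligible. We should confirm that this is how it was prepared, but extensive loss would tend to give a weak or absent response, and ours is just what an intact fluorinated carboxylate should produce.

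Albumin could also bind some of the dose. We have only about 15 µM BSA, so binding might shift the apparent potency, particularly at the lowest concentration, but it would not readily create this pattern.

We can therefore claim that 24 hours of GenX produces a concentration-dependent induction of lipid-handling transcripts in differentiated HepaRG cells, consistent with PPARα activation and detectable at the lowest nominal concentration tested, 25 µM. We have not established a no-effect level, increased oxidation flux, liver injury or effects at the far lower concentrations typical of human exposure. To claim that PPARα is required, we would need to block the response with an antagonist or knockdown.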